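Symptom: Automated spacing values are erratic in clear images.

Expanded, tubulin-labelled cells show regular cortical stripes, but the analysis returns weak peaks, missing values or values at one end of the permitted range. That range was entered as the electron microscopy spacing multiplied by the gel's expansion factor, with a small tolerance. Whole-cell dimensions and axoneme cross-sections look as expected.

Most people first remeasure the gel or lower the detection threshold. Neither helps if the true period lies outside the window. An array can expand differently from its surroundings: expect about 300 nm, apparently sixfold, for the *Trypanosoma brucei* corset, although gel, cell length and axonemes indicate about 4.7-fold and predict 235 nm.

Reset the window from the images.

1. Pick about ten level patches close to the coverslip, and average only the array's planes.
2. Examine their two-dimensional Fourier transforms at right angles to the stripes, **covering 0.8–2 times the predicted period**.
3. Note each dominant band's limits, using period = 1/frequency.
4. Run inverse transforms with only that band and without it. The stripes should be retained and largely lost, respectively.
5. Recentre the window on the measured mean, spanning the patch variation.
6. Record period divided by native centre-to-centre spacing next to the gel factor.

Repeat this for every new structure, species or protocol, since the size and direction of the mismatch may change. Unresolved bundles cannot be measured this way.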